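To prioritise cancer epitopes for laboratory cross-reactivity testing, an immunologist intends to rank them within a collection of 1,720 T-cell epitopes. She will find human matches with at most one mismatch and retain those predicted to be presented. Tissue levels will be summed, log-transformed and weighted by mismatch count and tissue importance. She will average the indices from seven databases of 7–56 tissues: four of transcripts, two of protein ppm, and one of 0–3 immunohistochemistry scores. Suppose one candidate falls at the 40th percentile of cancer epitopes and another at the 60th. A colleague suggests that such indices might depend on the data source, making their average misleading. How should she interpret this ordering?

The colleague's concern can be tested by following what each step does to the two candidates. Transcript levels, protein ppm and staining scores have different scales, so averaging them gives more influence to sources with a wider spread. Summing and taking logarithms narrows those differences, although the 0–3 staining scores will probably still count least. The average therefore has no physical unit. However, every epitope passes through the same calculation, and a source that runs uniformly high does not itself reorder them. A reversal requires the sources to disagree about these particular candidates. Many cancer epitopes match their own human source protein, and the broad distinction between restricted and widespread expression usually carries across transcript and protein measurements. Averaging should soften the remaining disagreements.

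Tissue coverage is a second possible influence. A seven-tissue database may miss the one organ expressing a match, and a proteomic survey may miss a scarce protein. This could matter for a narrowly expressed antigen, but the broader databases partly compensate, and nothing given suggests that either candidate is especially affected. Reversing a 20-percentile gap is possible, though less likely than shuffling near neighbours.

The matching and presentation filters impose a different limit. They discard more distant peptides that a particular T-cell receptor might still recognise. That prevents a low score from establishing safety, but does not defeat its use for scheduling laboratory tests.

She should take the ordering at face value as a modest difference in priority. The 60th-percentile candidate has more predicted, tissue-weighted expression of identical or near-identical human peptides and should be tested first, other things being equal. Both are mid-ranking, and the percentiles are not probabilities of cross-reactivity. A glance at their seven individual ranks and any vital-organ matches will show how consistent the ordering is, but the mixed sources are no reason to discard the average.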